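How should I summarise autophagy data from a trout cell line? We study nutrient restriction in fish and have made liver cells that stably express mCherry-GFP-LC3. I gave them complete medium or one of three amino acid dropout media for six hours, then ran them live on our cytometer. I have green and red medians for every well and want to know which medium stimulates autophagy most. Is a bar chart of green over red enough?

Best answer: Chart each colour separately. Lysosomal acid quenches GFP, but lysosomes also digest mCherry, and within six hours red can drop nearly as far as green. Division cancels that shared drop, so an effective medium could look inactive.

Repeat the experiment alongside trout cells expressing mCherry-GFP without LC3, which reveal fluorescence changes unrelated to LC3 turnover. For each line and colour, calculate F = dropout median / complete-medium median from the same plate. Then take R = F(LC3 line) / F(control line).

Plot 1 − R(GFP), which scores autolysosome formation, against 1 − R(mCherry), which scores degradation. Set cutoffs from the variation among complete-medium wells in at least three independent experiments. Rank your media by green loss. Accompanying red loss supports complete flux, while green loss alone suggests that digestion is lagging.

Results are mixed between labs, and fish cells may have different timing, so run a starvation time course to see when both colours fall beyond noise. Check that bafilomycin A1 largely prevents both losses, and confirm your best medium by LC3 immunoblotting with and without it.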